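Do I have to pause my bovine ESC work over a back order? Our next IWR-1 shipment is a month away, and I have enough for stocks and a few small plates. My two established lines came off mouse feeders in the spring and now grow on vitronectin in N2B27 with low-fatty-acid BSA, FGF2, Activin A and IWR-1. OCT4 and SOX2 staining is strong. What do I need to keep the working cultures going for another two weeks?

The usual reaction is to freeze everything or borrow another WNT inhibitor, because withdrawal on feeders costs these cells their OCT4 and SOX2. However, the feeders appear to be the source of the troublesome WNT. On vitronectin with FGF2 and Activin A, both markers can last at least four passages without IWR-1 unless you activate WNT yourself.

Other groups have had mixed outcomes, so protect your stocks and use the remainder for a check. Give each line four treatments: 2.5 µM IWR-1, no compound, 3 µM CHIR99021, and both drugs. Keep each growth factor at 20 ng/mL. Add an inhibitor-free feeder culture, which should lose the markers. Count and stain after four to five passages.

Among the vitronectin wells, only CHIR99021 alone should cause loss. That shows the cells still respond to WNT activation but normally receive too little to matter. If untreated wells also fade, restore IWR-1 and check for lingering feeders or endogenous WNT. Do not make the change permanent without confirming karyotype, differentiation capacity and long-term stability.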